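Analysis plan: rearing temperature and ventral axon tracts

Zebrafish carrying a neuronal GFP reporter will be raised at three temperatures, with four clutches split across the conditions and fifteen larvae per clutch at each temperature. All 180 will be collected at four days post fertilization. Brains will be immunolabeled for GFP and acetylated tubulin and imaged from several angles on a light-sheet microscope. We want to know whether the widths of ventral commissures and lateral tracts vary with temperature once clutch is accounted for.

The conventional preparation is paraformaldehyde fixation followed by hand dissection, but at about five minutes per larva it would take fifteen hours. Rotating intact larvae in the light sheet still leaves eyes, jaw and gills over the regions of interest. We will therefore release brains in batches using trichloroacetic acid (TCA) and collagenase. This choice must precede fixation, because cross-linked larvae may not digest the same way.

Evidence for the method is qualitative, and the best enzyme type and temperature are unsettled. We will first digest spare TCA-fixed larvae at room temperature for 10, 15 and 20 minutes, count intact brains per starting larva, and shorten the exposure if brains fragment.

Each clutch and temperature group will then be processed separately.

1. Anesthetize the larvae and fix overnight at 4°C in 2% TCA in PBST, meaning phosphate-buffered saline (PBS) containing 1% Triton X-100.
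2. Rinse in several changes of PBST.
3. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes under observation.
4. Stop with repeated PBST washes when bodies first loosen, or at 20 minutes.
5. Swirl gently in a Petri dish of PBST and collect the freed brains, which often retain the spinal cord.
6. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin, omitting methanol and proteinase K.
7. Apply anti-GFP and anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. Wash, then apply secondaries at 1:500 overnight at 4°C.
8. Wash and mount for light-sheet imaging.

Widths will be measured from antibody fluorescence, since TCA is unsuitable for native GFP and bright-field detail. Any additional antibody will be checked against paraformaldehyde-fixed controls. A blinded scorer will confirm that tracts are continuous and the required regions remain attached. We will report losses by group and model width against temperature, with clutch as a blocking factor.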